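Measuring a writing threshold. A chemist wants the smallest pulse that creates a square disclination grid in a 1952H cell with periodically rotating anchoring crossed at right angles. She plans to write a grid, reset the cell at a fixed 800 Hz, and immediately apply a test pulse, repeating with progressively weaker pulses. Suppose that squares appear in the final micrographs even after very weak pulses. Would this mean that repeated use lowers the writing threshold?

That result would not establish a lower threshold. Direct low-frequency drive can leave a grid that partly returns when the field is removed. Squares seen after a weak pulse could therefore be left over from the previous cycle. A writing threshold is meaningful only when each attempt starts from a verified erased state.

Prepare that state as follows.

1. Choose frequencies that bracket the crossover at the cell's actual temperature, with a margin for drift and drive heating. For 1952H at 20 °C, the crossover is 1.74 kHz.
2. Apply 8 Vrms and sweep from 5 kHz to 1 kHz without changing the amplitude.
3. Hold at the lower frequency before removing the field, and allow tens of seconds for switching. This complete path leaves fewer defects than direct drive.
4. Wait for relaxation at zero field and record a baseline image. Include a view without polarizers, as crossed polarizers can leave disclinations faint. Do not score the dark, winding bands of the polarized view as defects.
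5. Map any isolated lines that remain. If pieces of grid persist, confirm that the crossover was crossed. A slower sweep or a higher voltage is then the first adjustment to try.
6. Apply the test pulse, let the cell relax, and count only the grid that is new relative to the baseline.

Include cycles in which the test pulse is omitted but the waiting time is the same. Any squares in those cycles cannot have been written by a test pulse. To decide whether the simpler reset would serve, alternate it with the sweep over several rewritings of the same grid, keeping voltage and total duration equal.

The chemist should then measure the threshold early and late in the cell's use, and report a change only if it persists between runs that began from equally clear baselines.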